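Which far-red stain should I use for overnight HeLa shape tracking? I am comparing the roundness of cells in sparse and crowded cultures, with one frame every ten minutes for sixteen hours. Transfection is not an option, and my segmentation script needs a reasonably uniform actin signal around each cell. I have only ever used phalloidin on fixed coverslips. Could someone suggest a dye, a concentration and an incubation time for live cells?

The standard suggestion is SiR-actin, with verapamil if labelling is patchy, but that can deform the cells you want to measure. SiR-actin stabilises filaments, and with verapamil HeLa cells can start blebbing inside an hour, even in interphase. A gentle-sounding 100 nM on its own can give blebs and aggregates by six hours, well short of your movie's end.

Get SiR-XActin, which is a different product despite the name. Its hold on actin is around 100 times weaker, it stains HeLa cells uniformly, and it bleaches less. Start with 1 µM in your normal medium, leave out verapamil, wait two hours at 37°C, and go straight to the microscope. Resist your phalloidin habit of rinsing, because that removes the signal.

The evidence is mainly the developers' own observations, so do one eighteen-hour dry run with 0.5 µM, 1 µM and solvent-only wells. Compare roundness and blebbing in brightfield, look for fluorescent clumps or thick fibres, and take the lowest dose that outlines most cells. Normal division timing alone does not prove that shape is unaffected.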